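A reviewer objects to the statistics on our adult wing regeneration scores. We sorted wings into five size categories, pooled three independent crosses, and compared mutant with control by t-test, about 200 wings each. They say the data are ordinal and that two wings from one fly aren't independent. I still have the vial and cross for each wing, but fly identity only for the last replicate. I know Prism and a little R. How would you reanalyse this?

I'd use ordinal mixed-effects regression, then show that the missing fly identities don't change the conclusion. Make one row per wing, with score as an ordered factor, cross as a factor and a unique label for each vial. Using R's ordinal package, run:

fit <- clmm(score ~ genotype + cross + (1|vial), data = d)

Here cross means the replicate containing both genotypes, and it is fixed because three levels estimate a variance poorly. Report the genotype odds ratio and 95% confidence interval. Check proportional odds by running nominal_test on the equivalent clm model without the vial term.

The vial term doesn't fully account for paired wings, so add two checks. First, analyse the last replicate alone, dropping cross and adding (1|fly), and compare the direction and strength of evidence. Second, assume the worst case, that both wings always score identically, by multiplying the full model's genotype standard error by 1.41. If the effect survives, pairing cannot explain it. Tell the reviewer plainly that fly identity was recorded only once.

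If the model won't converge, calculate the fraction of wings at or above a biologically sensible category for each vial, then run a two-way ANOVA in Prism with genotype and replicate. This needs several vials per genotype but avoids the pairing problem. Either way, plot stacked bars for each replicate, giving wing and vial numbers.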